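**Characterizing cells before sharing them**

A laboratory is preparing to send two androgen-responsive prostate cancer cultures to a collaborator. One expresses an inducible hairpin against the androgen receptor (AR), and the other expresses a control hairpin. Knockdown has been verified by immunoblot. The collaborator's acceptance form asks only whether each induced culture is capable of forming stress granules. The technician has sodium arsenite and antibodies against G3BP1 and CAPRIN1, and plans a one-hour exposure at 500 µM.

Strong arsenite stress produces granules in cells with intact core machinery, whether or not a supporting factor such as AR is present. This causes false negatives when the aim is to measure AR's contribution during pathway inhibition. For that purpose, cells are sensitized with enzalutamide, given about 20 µM arsenite and compared at 30–60 minutes, before knockdown cells catch up.

The acceptance form, however, asks only whether each culture can make granules. A stimulus that overrides supporting factors suits that question, and the technician should proceed as planned.

1. Induce both hairpins on the schedule already shown to deplete AR. Seed the cultures on coverslips at similar, subconfluent densities, allowing for stressed and unstressed wells of each.
2. Add sodium arsenite in warm medium to a final concentration of 500 µM. Give the unstressed wells the same medium change without arsenite, and incubate for 60 minutes at 37 °C. Collect arsenite-containing liquid as hazardous waste.
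3. Rinse with phosphate-buffered saline and fix in 4% paraformaldehyde for 15 minutes. Wash, permeabilize in 0.2% Triton X-100 for 10 minutes, and block.
4. Stain for G3BP1 and CAPRIN1, apply suitable fluorescent secondary antibodies, and counterstain the nuclei. Agreement between the two markers helps distinguish granules from debris.
5. Image randomly chosen fields at identical settings. Using one scoring rule throughout, divide the number of cells with double-positive cytoplasmic foci by the total counted.
6. Compare each stressed culture with its own unstressed control, and repeat on a separate passage. Most stressed cells should contain granules. If neither culture responds, check the arsenite stock and staining first.

A clear response in both cultures answers the collaborator's question. The record should give the dose and exposure time and state that both are capable of assembly, without drawing any conclusion about AR's role under mild stress.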